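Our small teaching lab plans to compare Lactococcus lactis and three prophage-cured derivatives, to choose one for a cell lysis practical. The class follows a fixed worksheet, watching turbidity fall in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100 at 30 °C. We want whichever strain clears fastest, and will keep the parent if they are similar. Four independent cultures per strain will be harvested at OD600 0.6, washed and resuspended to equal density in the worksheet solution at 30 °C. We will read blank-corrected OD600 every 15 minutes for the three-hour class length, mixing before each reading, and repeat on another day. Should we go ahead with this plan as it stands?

The purpose is to find which strain loses turbidity fastest under the worksheet conditions, so the test is whether anything between culture and reading could produce a ranking that the class would not see.

At harvest, the strains may differ in growth rate, and autolysis depends on growth phase. Collecting all of them at OD600 0.6 gives a defined starting point that can be reproduced when preparing cells for the practical. Washing then removes medium and any free lytic enzyme, including endolysin released by spontaneous prophage induction in the parent. That could matter in a study of what prophages contribute to lysis, but the practical also needs cells transferred into buffer, and their behaviour after that transfer is the property being selected. Resuspending to equal density compensates for unequal pellet losses.

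Once in the tube, cells could leave the light path by settling, particularly if the derivatives differ in chain length. Mixing before each reading returns them to suspension. Chain separation or leakage of cell contents could also alter scattering without a proportional change in the number of intact cells. However, the students will be watching turbidity, so it is the right measurement for this choice. Appreciable growth cannot mask clearing in a buffer without nutrients, and 0.05% Triton X-100 stays clear at 30 °C, with any background removed by the blank.

Finally, the readings could miss a difference or exaggerate a chance one. Thirteen time points should adequately describe autolysis that typically takes tens of minutes to hours, and differences emerging after three hours are of no use to the class. Four independent cultures and a second day will show whether an advantage exceeds ordinary variation, while keeping the parent settles a near tie.

There is little risk of choosing the wrong strain for this practical, and the plan should go ahead as it stands.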